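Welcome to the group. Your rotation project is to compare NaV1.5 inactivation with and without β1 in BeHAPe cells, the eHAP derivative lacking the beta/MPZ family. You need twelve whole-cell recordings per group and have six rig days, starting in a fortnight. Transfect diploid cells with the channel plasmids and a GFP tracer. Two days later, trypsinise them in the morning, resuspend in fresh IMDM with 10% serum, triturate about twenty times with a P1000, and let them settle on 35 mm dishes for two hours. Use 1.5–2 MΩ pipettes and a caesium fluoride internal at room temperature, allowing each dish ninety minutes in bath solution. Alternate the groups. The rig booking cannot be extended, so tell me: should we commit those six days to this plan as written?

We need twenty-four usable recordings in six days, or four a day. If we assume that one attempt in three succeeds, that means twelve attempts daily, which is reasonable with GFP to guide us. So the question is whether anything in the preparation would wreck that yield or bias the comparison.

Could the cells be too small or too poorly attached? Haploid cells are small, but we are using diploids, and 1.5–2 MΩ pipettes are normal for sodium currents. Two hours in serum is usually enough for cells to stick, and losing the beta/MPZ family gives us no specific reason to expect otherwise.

Attachment is only part of the yield, though, and our one in three was an assumption. If it were one in ten, the same 72 attempts would give about seven recordings, with no way to buy more days. We therefore need to know how well this particular line seals after this handling.

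The protocol looks ordinary and gives no warning. It is only from experimental data, still sparse, that we have reason to think BeHAPe cells bleb when sheared or resuspended in fresh medium, and then seal poorly. They also keep their shape for only about half an hour in bath.

We should not commit as written. We should start conditioning medium now, leaving it on confluent cells for a week and then filtering it. The day before recording, we lift the transfected cells with Versene, resuspend them in that medium and separate them through a 10 µm mesh with very little pipetting. They recover overnight on several dishes, each of which gets thirty minutes in bath. This only partly relieves the blebbing, so a short pilot, inspecting membranes and counting successful seals, should supply our real success rate before the booking starts.

As for bias, both groups get the same preparation, and we measure inactivation at a fixed time after break-in, since it drifts during a recording.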